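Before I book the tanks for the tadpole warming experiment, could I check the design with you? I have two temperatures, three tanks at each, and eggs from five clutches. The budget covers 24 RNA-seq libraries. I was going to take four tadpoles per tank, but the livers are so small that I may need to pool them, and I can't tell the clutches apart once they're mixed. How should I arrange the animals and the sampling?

Keep the clutches separate by putting five labelled mesh baskets in each tank, one per clutch. Split every clutch randomly across all six tanks at equal density, perhaps eight to ten tadpoles per basket, and rotate basket positions. Each tank needs its own temperature control, with treatments interspersed, because tanks are your true replicates.

For sequencing, four clutches in six tanks gives exactly 24 libraries. Rear the fifth as insurance, deciding beforehand how you'll choose the four. Make each library from a fixed number of livers from one basket, say three to five. Try extracting from spare tadpoles first, since one liver may give the few hundred nanograms you need.

Warm tadpoles develop faster, so sample at the same Gosner stage rather than the same age, and at the same time of day. Record mass and days to stage, and balance extraction batches across treatments. Analyse with temperature and clutch as fixed effects and tank as random, for example in dream.

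If baskets won't fit, mix equal numbers from each clutch and sequence four pools per tank. You lose the clutch comparison, but the temperature test remains valid. And if you can book eight tanks, do: four per temperature with three clutches sequenced generally gives more power for the same 24 libraries.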